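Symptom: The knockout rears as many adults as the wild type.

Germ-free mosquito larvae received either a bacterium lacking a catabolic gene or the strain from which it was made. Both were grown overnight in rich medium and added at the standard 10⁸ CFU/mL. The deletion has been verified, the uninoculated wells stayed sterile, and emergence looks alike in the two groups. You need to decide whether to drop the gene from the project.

Most people first add replicates or measure something finer, such as wing length. Neither removes the likely problem. So many broth-fed cells probably supply nutrients that the bacteria would otherwise have to make from larval food. Even non-dividing cells can slowly carry roughly half of larvae to adulthood at this density.

Change the dose first. Rear larvae with each strain at both 10³ and 10⁸ CFU/mL in one experiment, using washed cells, plate-checked doses, equal rations and sterile controls. If the wild type fails at 10³, use the lowest dose at which it succeeds. Follow emergence for 14 days, and plate both water and fourth instars.

- If the knockout yields fewer adults only at the low dose, with normal bacterial counts, the heavy dose probably masked a metabolic contribution. Confirm by complementation.
- If its counts also fall, poor growth or colonisation may explain the loss.
- If the low-dose confidence interval excludes a meaningful loss, report the gene as dispensable for that dose and diet.

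Masking is documented only for fatty acid degradation, so let this retest decide for other pathways.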